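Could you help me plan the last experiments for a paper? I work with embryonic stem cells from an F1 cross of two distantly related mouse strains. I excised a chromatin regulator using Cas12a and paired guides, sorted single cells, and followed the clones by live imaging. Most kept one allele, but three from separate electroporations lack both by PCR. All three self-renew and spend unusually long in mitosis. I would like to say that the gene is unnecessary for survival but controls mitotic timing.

Most people would first make another knockout with fresh guides. That addresses off-target cutting, but the new clone could share a different problem. Cutting can make much of a chromosome homozygous, and if only those cells tolerate the deletion, you will recover them every time.

Instead, sequence the genomes of your starting culture, all three nulls, some single-allele clones and unrelated Cas12a edits. Select the sites heterozygous in the starting culture, and plot each clone's alternate reads over total reads by position. Runs that leave 0.5 for 0 or 1 show lost heterozygosity. Inspect the target's flanks closely too. Then use 2 × window depth / median nuclear depth, in roughly 500-base windows, to see whether two copies remain.

Similar losses in controls point to the procedure. Losses restricted to nulls, especially favoring one mouse strain's haplotype, suggest selection without proving it.

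If the nulls are otherwise unchanged, call the gene dispensable in your culture conditions. If all carry long tracts, both claims remain open. Test survival by shutting off a covering copy in verified heterozygous cells and sequencing survivors. Test mitotic timing against each null's own add-back.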